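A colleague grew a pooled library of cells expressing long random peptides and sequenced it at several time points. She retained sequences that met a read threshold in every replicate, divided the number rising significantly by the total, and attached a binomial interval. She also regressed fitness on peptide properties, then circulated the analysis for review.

Supposedly random libraries can contain families of near-identical sequences, and these pass both of her filters. One large family could skew the rate, narrow the interval and dominate the regression. She should calculate pairwise edit distances and apply single-linkage clustering at a cutoff where membership is stable. Each family's most precisely measured member then becomes its representative. The rate and interval should come from significantly rising representatives out of all families, and the regression needs family as a random effect. Her original counting stands if every cluster has just one member.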